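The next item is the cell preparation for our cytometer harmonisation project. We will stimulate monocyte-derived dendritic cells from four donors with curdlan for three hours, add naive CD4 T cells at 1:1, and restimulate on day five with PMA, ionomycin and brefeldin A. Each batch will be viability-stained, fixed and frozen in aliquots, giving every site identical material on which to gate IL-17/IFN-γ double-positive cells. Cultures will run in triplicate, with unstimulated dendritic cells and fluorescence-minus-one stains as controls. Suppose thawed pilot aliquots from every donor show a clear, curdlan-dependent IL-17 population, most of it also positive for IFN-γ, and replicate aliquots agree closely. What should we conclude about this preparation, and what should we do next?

We need material in which every site can find the same IL-17/IFN-γ double-positive population. For that, the cultures must produce the cells, restimulation must reveal both cytokines, the staining must survive fixation and freezing, and the aliquots must be alike. The pilot was read after thawing, in all four donors, so it has tested that whole sequence.

The result is a little surprising biologically. Human naive CD4 cells are hard to turn into IL-17 producers in five days, and a population that mostly makes IFN-γ too could well have grown from a few contaminating memory cells. We cannot tell from these data. That would matter if we were claiming that curdlan primes naive cells, but a double-positive cell of memory origin serves equally well for comparing cytometers. Stricter sorting might even remove the population we need.

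Could the double positives be a staining artefact? Dead cells are excluded by the viability dye applied before fixation, and the fluorescence-minus-one stains show how far signal spreads between channels. Nonspecific binding should also appear in the cultures with unstimulated dendritic cells. Doublets could contribute a few events, but are unlikely to account for most of a clear IL-17 population so consistently. PMA can lower surface CD4, yet the pilot shows that the cells remain gateable after that treatment.

Donors will probably differ in frequency, which does no harm because sites will be compared on the same batch. Variation between aliquots would be the damaging kind, since it could pass for disagreement between sites, and the close replicates give us good reason to think it is small.

We can conclude that the preparation is fit for harmonisation, while making no claim about the cells' origin. We should produce the batches with the protocol unchanged and send the aliquots to the sites.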